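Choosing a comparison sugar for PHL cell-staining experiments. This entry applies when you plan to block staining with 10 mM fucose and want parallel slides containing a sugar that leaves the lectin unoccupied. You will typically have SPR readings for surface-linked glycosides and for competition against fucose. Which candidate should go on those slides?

1. Treat SPR negatives only as candidates, because galactose looks inactive in both formats yet binds PHL about as strongly as fucose.
2. Measure each free candidate's Kd by titration calorimetry, which needs no tether or reporter. Match buffers, subtract dilution heats and include fucose to confirm activity.
3. Repeat flat runs at another temperature, since little heat need not mean little binding.
4. Calculate occupancy as 10/(Kd + 10), using mM. Galactose fills about 90% of its sites.
5. Reject any sugar with appreciable occupancy, and use one with no detectable binding through 10 mM.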